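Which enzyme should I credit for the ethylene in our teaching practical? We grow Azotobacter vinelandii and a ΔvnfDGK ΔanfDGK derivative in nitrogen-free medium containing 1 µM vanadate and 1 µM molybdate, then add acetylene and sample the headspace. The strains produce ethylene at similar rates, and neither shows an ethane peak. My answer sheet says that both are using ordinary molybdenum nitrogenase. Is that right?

Acetylene reduction reflects both the nitrogenase protein and the cofactor it carries. After rigorous Mo depletion with vanadate present, this mutant can match its parent's ethylene and ethane output, plausibly because NifDK takes up the vanadium cofactor. Your medium contains 1 µM molybdate, however, so NifDK receives its usual FeMo-co and the parent's alternative systems are repressed.

Your answer sheet is right. Similar rates without detectable ethane are what Mo nitrogenase should give. Have students subtract a cell-free blank, normalize to time, culture volume and OD600, and report Mo nitrogenase activity.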